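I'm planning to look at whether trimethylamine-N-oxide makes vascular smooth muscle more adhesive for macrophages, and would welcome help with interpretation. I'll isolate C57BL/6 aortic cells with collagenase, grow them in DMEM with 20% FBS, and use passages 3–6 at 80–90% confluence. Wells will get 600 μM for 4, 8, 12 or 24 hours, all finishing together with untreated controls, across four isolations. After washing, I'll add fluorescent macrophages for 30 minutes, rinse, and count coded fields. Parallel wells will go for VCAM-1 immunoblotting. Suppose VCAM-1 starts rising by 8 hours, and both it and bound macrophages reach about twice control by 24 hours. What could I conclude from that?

The first thing I'd weigh is whether 600 μM TMAO simply injures the cells, since damaged cells and exposed plastic can both retain macrophages. To explain a doubling, injury would have to be substantial enough to open gaps in the layer or provoke a broad inflammatory response. TMAO is a compatible osmolyte that cells generally tolerate at millimolar concentrations, and your dose adds only about 0.2% to the medium's osmolarity. Killing on that scale within a day is unlikely, and a look at cell coverage in the fields you count should reveal it. Finishing the wells together keeps culture age equal, while washing first makes a direct effect on the macrophages unlikely.

The more relevant limit is how far the model extends. Healthy human plasma usually contains a few micromolar TMAO, and even advanced kidney disease typically gives tens to low hundreds. Smooth muscle cells passaged in 20% serum have also shifted towards a synthetic phenotype. Neither undermines the comparison with your controls, but the result wouldn't establish that ordinary circulating levels do the same in an intact artery.

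If the pattern holds across your four isolations, you could conclude that 600 μM TMAO raises VCAM-1 protein in cultured mouse aortic smooth muscle cells, detectably by 8 hours, and makes them about twice as adhesive for macrophages by 24 hours. VCAM-1 would be a good candidate mediator because it binds macrophage α4β1 integrin. However, matching fold changes don't show that it is responsible, since the blot measures total protein and ICAM-1 or matrix could change alongside it. To make that link, block or knock down VCAM-1 in the smooth muscle cells, with an isotype or non-targeting control, and see whether the extra binding at 24 hours disappears.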